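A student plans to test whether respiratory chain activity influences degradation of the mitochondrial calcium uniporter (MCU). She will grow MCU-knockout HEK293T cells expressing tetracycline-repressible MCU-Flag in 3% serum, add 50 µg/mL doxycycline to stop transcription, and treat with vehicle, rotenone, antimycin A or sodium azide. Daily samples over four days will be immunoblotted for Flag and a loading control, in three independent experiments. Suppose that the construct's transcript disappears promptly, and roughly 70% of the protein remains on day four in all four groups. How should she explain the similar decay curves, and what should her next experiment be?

The comparison depends on the vehicle cells having a working respiratory chain, so the doxycycline dose matters. Tetracyclines inhibit mitochondrial ribosomes, and 50 µg/mL is well into the range that does so, hundreds of times more than a Tet-off system usually needs. Over several days it should deplete the mitochondrially encoded subunits of Complexes I, III and IV and ATP synthase. Existing complexes take time to disappear, but the vehicle group would probably be impaired for much of the chase. If respiratory impairment stabilises MCU, all four groups could then decay slowly, with little left for the inhibitors to add. Prompt loss of the transcript confirms the shutoff but says nothing about this side effect.

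The 70% remaining also deserves attention. Once synthesis stops, each cell doubling should halve Flag relative to the loading control, even without degradation. Just two doublings would leave 25%. Retaining 70% implies no more than about half a doubling in four days, which 3% serum alone is unlikely to explain in HEK293T cells. That fits doxycycline having stalled growth in every group.

She should therefore explain the similar curves as probably reflecting mitochondrial inhibition shared by all four conditions. They do not show that MCU degradation is independent of respiration, or that MCU is normally this long-lived, though they don't prove stabilisation either.

Her next experiment should be to titrate doxycycline to the lowest dose that silences the construct, trying roughly 1 to 100 ng/mL, and confirm that oxygen consumption and a mitochondrially encoded protein such as MT-CO1 stay at untreated levels for four days. She can then repeat the inhibitor chase at that dose, adding early time points, cell counts to correct for dilution, and a 50 µg/mL comparison arm. Faster corrected decay in the low-dose vehicle group than in the inhibited groups would show that the original design masked the effect.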